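Things that coincide on the only scale measured tend to be counted as one familiar thing.

In plants with several related genomes, a PCR band of the right size is taken to mean an intact gene. When insertions interrupt both copies, a related gene can supply an equally long band, so one copy still seems intact.

In magnetic resonance spectra, a peak attributed to myo-inositol in brain probably comes mostly from glycine in mouse lumbar spinal cord. The two resonate almost together, so the customary label overstates myo-inositol.

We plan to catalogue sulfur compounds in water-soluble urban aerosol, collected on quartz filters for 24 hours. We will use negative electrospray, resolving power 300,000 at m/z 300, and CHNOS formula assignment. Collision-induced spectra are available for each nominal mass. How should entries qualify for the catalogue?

Each entry rests on position alone, so close neighbours could share a label.

| Measurement | Expected | Overlooked |
|---|---|---|
| Band length | Intact gene | Related gene |
| Resonance | Myo-inositol | Glycine |
| Mass, within 1 mDa | CHOS ion | P, Cl or F ion |

The catalogue would then overstate sulfur and understate elemental variety. In terrestrial organic matter, symmetrical peaks with unique CHNOS formulas can hide such ions. In aerosol this is a suspicion to test.

Match measured precursor-to-product differences, at ±0.2 mDa, against a list including phosphorus and halogen losses. Examine contradictions before a subformula filter removes them. If they recur above decoy levels, flag the entry, reassign with those elements, and check isotopologues, such as ³⁷Cl at +1.9970 Da.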